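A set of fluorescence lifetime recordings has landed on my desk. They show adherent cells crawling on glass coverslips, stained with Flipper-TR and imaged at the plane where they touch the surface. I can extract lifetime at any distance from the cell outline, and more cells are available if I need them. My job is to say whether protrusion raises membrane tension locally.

Edge minus interior would overstate the effect. Membrane adhered to glass reads about 0.25 ns shorter than free membrane, and at the outline my slice includes free membrane curving upward. I should therefore expect a 1–2 µm high-lifetime rim even at motionless edges.

I need shape-matched cells with actin arrested by 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. I will subtract their profile from the untreated one at each distance. My evidence for protrusive tension will be a roughly linear decline beyond the rim, extending about 10 µm.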